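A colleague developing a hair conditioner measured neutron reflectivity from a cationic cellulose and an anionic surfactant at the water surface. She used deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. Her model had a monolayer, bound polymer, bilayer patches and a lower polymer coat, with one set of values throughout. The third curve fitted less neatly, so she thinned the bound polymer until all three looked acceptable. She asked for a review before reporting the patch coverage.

The polymer adjustment should be undone until she has tested whether the patches differ between samples. Her fit assumes that swapping isotopes preserves the structure. Beneath a monolayer, that can fail: coverage of around two fifths in two contrasts can be undetectable with deuterated surfactant on D2O. Thinning the shared polymer would then spread one curve's mismatch into every result.

She should simulate each contrast from zero coverage to beyond her estimate. At zero, both the bilayer and its lower coat must go, while the monolayer's bound polymer stays. The coat matters because a deuterated bilayer is nearly invisible in D2O.

Next, she should refit with common chain, headgroup and bound-polymer parameters, keeping chains and headgroups equimolar. The extended layers keep common thicknesses, but their volume fractions vary by contrast and may reach zero. Unless this clearly improves on the fully shared fit, the contrasts should stay tied.

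Neither the size nor the direction of any effect is established for her cellulose. A zero would mean only that no extended structures were resolved. Fresh films and ellipsometry on each composition would help separate an isotope effect from film variability or misassigned polymer.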